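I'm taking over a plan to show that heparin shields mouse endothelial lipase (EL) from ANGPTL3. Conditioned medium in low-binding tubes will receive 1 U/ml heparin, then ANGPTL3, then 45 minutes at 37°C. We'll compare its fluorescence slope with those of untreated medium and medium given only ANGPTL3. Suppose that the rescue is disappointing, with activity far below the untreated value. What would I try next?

Most people would ask whether heparin arrived too late to prevent inhibition, but here it goes in first.

I'm more concerned that a perishable activity spends a long time in a mixture that its reference never experiences. Samples go on deteriorating while they wait, and what they are mixed with can set the speed. Scraped intestinal lining can lose the transporter LAT4 while washed, intact villi keep it, probably because scraping exposes it to digestive proteases.

In my tubes, the ingredient unaccounted for is heparin. With soluble human EL at 37°C, 1 U/ml blocks ANGPTL3 yet reduces the half-life from around 25 minutes to 15. The mechanism is unknown, and for mouse EL this is only a suspicion. If the rates carry over, fully shielded enzyme would show under half the untreated activity at 45 minutes, and I might abandon a protection that works.

I would therefore add the missing heparin-only condition and sample all four at 0, 5, 10, 20, 30 and 45 minutes, keeping everything cold beforehand and reading at room temperature. Plots of ln(activity) against time, omitting readings near background, will give the half-lives. If heparin both shields and destabilises, its curves with and without ANGPTL3 should coincide and fall faster than untreated EL. Only a shortfall below the heparin-only tube at the same minute will count as remaining inhibition.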